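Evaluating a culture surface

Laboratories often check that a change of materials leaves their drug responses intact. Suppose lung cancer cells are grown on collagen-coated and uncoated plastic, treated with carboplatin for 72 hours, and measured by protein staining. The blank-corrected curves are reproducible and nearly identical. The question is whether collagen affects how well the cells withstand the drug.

The usual response is to declare the surfaces equivalent. Yet an early stain may count slowly dying cells as survivors, concealing a large difference however reproducible the curves are. First compare 72-hour and 120-hour treatments in three or more independent experiments. Keep untreated cultures growing, and widen the dilution series at its low end. Normalize to each surface's untreated wells, and report IC50(collagen)/IC50(plastic) separately for each duration. Applying this caution to coatings is an inference from sparse evidence, so let the longer treatment show whether it matters here.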